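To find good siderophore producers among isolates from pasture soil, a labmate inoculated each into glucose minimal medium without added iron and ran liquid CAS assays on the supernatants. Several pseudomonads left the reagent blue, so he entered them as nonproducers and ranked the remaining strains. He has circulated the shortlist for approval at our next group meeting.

Siderophore output depends on what a bacterium is fed. A pseudomonad can test negative on glucose yet produce strongly on succinate, while other bacteria show the opposite pattern. His negatives and his ranking are therefore both provisional. He should repeat the whole panel in separate glucose and succinate cultures run together, with a third substrate such as benzoate if space allows. After assaying each against its own medium blank and standards, he should order the strains by the best titer each achieves. No isolate should be dropped on the evidence of one carbon source.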